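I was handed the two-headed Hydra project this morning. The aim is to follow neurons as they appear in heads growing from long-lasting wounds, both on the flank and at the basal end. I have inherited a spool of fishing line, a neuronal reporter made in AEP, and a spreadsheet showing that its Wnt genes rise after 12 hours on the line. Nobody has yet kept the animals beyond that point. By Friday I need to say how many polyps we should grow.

I cannot choose a number until I know whether this reporter makes ectopic heads at all. Its background is my biggest concern. Basel and 105 respond to prolonged wounding with oral structures, while AEP can sit at essentially zero. Growing more animals would not rescue that. The spreadsheet offers no reassurance, since Wnt genes come up in all three strains.

I will therefore propose a pilot with the reporter, its parental stock and Basel. For flank heads, I will cut off head and foot, immediately pass the line across the mid-column, and leave it for 12 hours. Basel treated this way is my positive control. Intact impaled animals, whose organizers still inhibit new heads, are my negative control. Pulling the line straight out of another trimmed group will show what wound duration contributes.

The basal heads need an extra operation. After trimming both ends and threading lengthwise for 12 hours, I must cut away the oral half. Otherwise I should expect few or none, even in Basel. The likely reason is that the oral wound recovers its inhibitory ability first and holds the other end back.

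On the fourth day after injury, I will record ectopic tentacles for each animal, counting lone tentacles as well as those on whole heads. If I need evidence of TCF dependence, I will compare recovery in 5 µM iCRT14 with 0.05% DMSO and look for a reduction.

Should Basel alone respond, I will suspect ancestry before my hands and stain neurons in fixed Basel instead. I would not conclude that the reporter regenerates poorly in general. Support for the strain difference is slim, and extending it to lengthwise wounds is an inference, so both wound types belong in the pilot. Its frequencies will set our culture size.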